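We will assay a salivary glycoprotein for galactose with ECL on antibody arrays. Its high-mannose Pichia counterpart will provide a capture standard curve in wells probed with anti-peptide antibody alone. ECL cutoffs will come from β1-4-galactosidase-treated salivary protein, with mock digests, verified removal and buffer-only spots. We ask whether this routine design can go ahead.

A yeast glycoform in a galactose assay caught my eye, because reference materials with unsuspected activity can mask real effects. For that to happen, the reference must produce signal in the measurement that defines zero. ECL can bind yeast protein showing only high-mannose N-glycans, sometimes more strongly than galactosylated protein, so a cutoff drawn from it can hide positives. Labs' findings vary, and anyone using it that way should check its binding.

Here, though, the Pichia protein never meets ECL. It is read only by antibody, so its lectin binding cannot enter the cutoff, and I see no need for additional controls. Run the design as written, taking the digested wells' mean plus three standard deviations as the cutoff and counting samples that exceed it and lose signal on digestion.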